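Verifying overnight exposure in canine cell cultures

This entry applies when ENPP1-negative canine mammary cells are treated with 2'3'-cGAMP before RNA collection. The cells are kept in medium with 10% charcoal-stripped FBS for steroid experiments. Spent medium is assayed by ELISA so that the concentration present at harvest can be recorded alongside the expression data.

1. Wash cells before treatment, because leftover ordinary FBS hydrolyzes cGAMP.
2. Dose once and expect most to remain at harvest. Stripped FBS can lack that hydrolytic activity even though most proteins survive stripping, so topping up could overshoot.
3. Dilute both initial and harvest samples by the dose concentration divided by the ELISA midpoint. Assuming extensive decay leaves samples too concentrated to read.
4. Incubate a cell-free spike with every new serum lot, since the evidence covers only one product. Accept the lot if its final-to-initial ratio is near one.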